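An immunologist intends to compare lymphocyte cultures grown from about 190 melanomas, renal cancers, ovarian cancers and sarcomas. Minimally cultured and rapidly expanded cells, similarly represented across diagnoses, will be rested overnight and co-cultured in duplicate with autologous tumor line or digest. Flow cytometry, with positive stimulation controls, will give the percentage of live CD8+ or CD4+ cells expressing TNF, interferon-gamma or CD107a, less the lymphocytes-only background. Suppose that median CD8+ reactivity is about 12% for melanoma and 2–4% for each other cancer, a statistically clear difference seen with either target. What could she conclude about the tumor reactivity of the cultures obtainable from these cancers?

The assay measures the fraction of cultured cells responding to their own tumor above background, and agreement between lines and digests argues against an effect of target preparation. Rapid expansion could dilute or exhaust reactive clones, but to create a three- to sixfold gap it would have to affect the other cancers far more than melanoma. Both culture types are similarly represented across diagnoses, so any general loss is shared, and expanded cells are themselves among the products she wants to compare.

She could conclude that melanoma cultures typically contain about three to six times the proportion of tumor-reactive CD8+ cells found in renal, ovarian or sarcoma cultures, which show lower but measurable reactivity.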